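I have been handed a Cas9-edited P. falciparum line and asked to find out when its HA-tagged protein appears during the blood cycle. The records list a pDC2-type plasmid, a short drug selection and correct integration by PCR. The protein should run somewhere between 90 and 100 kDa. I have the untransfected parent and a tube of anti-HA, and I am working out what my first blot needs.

I should read the plasmid map first. If Cas9 carries 3xHA, it may linger, giving signal at 168 kDa and a presumed fragment around 95 kDa. My parent lane would make both look specific. I therefore need stage-matched parasites expressing that Cas9 without another HA tag, and I must see their 168 kDa band. After a long run, I will trust only a band that neither control contains. If the bands coincide, I will need a target-specific antibody or a verified Cas9-free clone. The time course waits until I know whose band I am following.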